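Cutting back a medium for one purpose can leave cells short of something needed for another. I have just read two examples. Lowering glucose so that fibroblasts incorporate more labelled galactose into lipids reportedly gives less labelling, probably because they need glucose for the energy and materials to make those lipids.

Likewise, diluting the salts for the yeast Pichia shrinks its ammonium reserve, and its secreted protein can suddenly be degraded. Nitrogen starvation possibly releases proteases. Either culture could be written off as a poor producer.

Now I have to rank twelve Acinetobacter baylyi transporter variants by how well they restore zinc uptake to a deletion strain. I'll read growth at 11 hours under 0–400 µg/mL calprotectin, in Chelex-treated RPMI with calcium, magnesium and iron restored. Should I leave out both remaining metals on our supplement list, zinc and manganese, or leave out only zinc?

The first recipe withdraws more than my question requires. Manganese would be my glucose or ammonium, especially since calprotectin binds it too. No zinc transporter can cure that hunger, so good variants could sink towards the deletion strain and be scored as dead. Unlike those cultures, though, mine need one shortage preserved.

I'll run the ranking with 25 µM manganese and no added zinc, exceeding the roughly 17 µM that my top dose binds. Not every laboratory sees this masking, so first I'll compare wildtype and deletion in both recipes, checking that manganese is tolerated and separates them, and that 25 µM zinc closes the gap.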